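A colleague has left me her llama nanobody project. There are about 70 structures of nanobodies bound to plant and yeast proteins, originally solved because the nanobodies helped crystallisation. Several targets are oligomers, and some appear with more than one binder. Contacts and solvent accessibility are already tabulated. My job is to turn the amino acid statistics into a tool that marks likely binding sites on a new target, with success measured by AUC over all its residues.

A quick version built on exposed residues alone would probably understate how well these statistics can predict binding sites. It would erase most of the difference between surface and core composition, which is much of what a spatial sum detects and which my metric rewards. Bolting on accessibility would not wholly repair that, probably because regional composition carries information that geometry misses. The buried residues therefore stay.

First I'll assign homologous targets to the same fold, so that the table and all parameters are learned without the test families. Residues within 4 Å of a nanobody are my positives, and the entire remainder is my background. After reducing the weight of repeated sequences and adding pseudocounts, each amino acid gets L(a) = log[p_epitope(a)/p_background(a)].

Next comes geometry, calculated on the biological oligomers with nanobodies deleted. Otherwise subunit interfaces would look available. At each position I'll add up L for all residues within Cα distance k, multiplying by 1 − 0.8d/k for distance d. I'll scan 4 to 28 Å and skip smoothing along the sequence. About 22 Å is a reasonable first guess, though I don't know that it carries over to nanobodies.

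My final score will be (1 − α) × sum + α × exposure, with α tuned. I'll start with the negated count of neighbours in the side-chain half-sphere, and judge alternatives by what they add to the combination. A gain of about 0.01 is all I expect.

When testing one complex, I'll drop the other binders' sites from the negatives. Sum, exposure and combination will share folds, with per-target AUCs averaged within families and compared in pairs by family. Since nanobodies may behave differently, I'll run a filtered table too, and switch only if it wins.

Last, I'll examine strong false positives for missing subunits, glycans or membrane. My write-up must say that the table partly measures surface composition and cannot be read as pure nanobody preference.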